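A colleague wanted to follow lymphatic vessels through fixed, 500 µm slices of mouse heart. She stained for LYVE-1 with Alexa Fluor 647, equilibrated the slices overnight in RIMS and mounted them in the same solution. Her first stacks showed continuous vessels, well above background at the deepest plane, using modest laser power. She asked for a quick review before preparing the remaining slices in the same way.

The preparation is sound, and she should carry on. The point worth checking in a RIMS protocol is the pairing of medium and label. RIMS is rich in iohexol, which dims xanthene dyes such as fluorescein, rhodamine and Alexa Fluor 488. When one of those carries a weak stain, fine structures can sink into the background, and a medium with less iohexol becomes worthwhile.

Her only label is Alexa Fluor 647, a cyanine dye, so that pairing does not occur here. Its far-red emission also avoids much of the autofluorescence of heart muscle. Results for xanthenes should not be assumed to hold for other dye classes, and her own stacks already show ample signal at the depth she needs. Reformulating the medium would add work without addressing any problem in these images.

She can wash the remaining slices, give them the same overnight incubation in RIMS, and mount them with spacers to avoid compressing the vessels. With acquisition settings held constant, the stacks can go straight to tracing.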